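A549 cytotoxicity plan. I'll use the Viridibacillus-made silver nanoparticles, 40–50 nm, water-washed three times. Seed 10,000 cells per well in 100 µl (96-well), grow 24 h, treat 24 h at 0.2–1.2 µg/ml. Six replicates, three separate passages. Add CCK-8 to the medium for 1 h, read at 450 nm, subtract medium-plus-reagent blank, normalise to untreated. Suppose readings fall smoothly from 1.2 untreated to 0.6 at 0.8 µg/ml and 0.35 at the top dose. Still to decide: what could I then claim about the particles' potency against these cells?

Silver particles of this size absorb near 450 nm, and they remain in the wells but are absent from the blank. The dose is very small, though. Allowing roughly 0.1–0.15 absorbance units per µg/ml per cm at the plasmon peak, and a 0.3 cm path, the top dose adds at most about 0.05, and less off the peak. At 0.8 µg/ml the addition is roughly 0.02–0.03, against a fall of 0.6. That overstates viability by only two or three percentage points and barely moves the midpoint, so the curve can be read as it stands.

Relative viability is 0.6/1.2, or 50%, at 0.8 µg/ml and 0.35/1.2, or about 29%, at 1.2 µg/ml. I could claim that the particles reduce A549 viability dose-dependently, with a 24 h IC50 of about 0.8 µg/ml, measured as metabolic activity by CCK-8. That is high potency on a mass basis. I'll fit each passage separately and report the mean IC50 and its spread across the three.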